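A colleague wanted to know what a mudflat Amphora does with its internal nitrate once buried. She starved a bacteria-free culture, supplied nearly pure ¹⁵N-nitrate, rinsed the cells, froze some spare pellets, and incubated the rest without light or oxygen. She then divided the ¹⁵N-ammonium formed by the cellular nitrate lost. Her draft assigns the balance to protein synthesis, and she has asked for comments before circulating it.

The enrichment is known for the nitrate she added, but nobody measured it inside the cells. Starvation may leave plenty of ordinary nitrate behind, and rinsing cleans only the outside. A reloaded store can be only about half labeled. Her denominator includes both isotopes and her numerator just one, so the supposed protein could be unlabeled ammonium.

The spare pellets can settle this. She should extract at least three by repeated freezing and thawing, allow for nitrate in adhering water, and measure both ¹⁵N-nitrate and total nitrate in each. Their ratio, f, belongs in the calculation:

Yield = gain in excess ¹⁵N-ammonium / (f × total stored nitrate lost).

If f is one half, her yield doubles. This assumes that f held steady, so she should confirm that the cells took up no outside nitrate during incubation. Nitrite and gases need the same treatment, and the sum should not significantly exceed 100%.

Should the pellets prove unusable, she can report a lower bound alongside yields for plausible values of f. The present gap does not establish assimilation.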